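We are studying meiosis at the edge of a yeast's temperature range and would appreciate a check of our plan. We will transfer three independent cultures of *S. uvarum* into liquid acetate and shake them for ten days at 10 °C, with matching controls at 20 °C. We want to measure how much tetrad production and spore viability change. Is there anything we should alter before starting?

Keep both groups in shaken acetate, with identical pregrowth, cell density and flask volume, so that temperature is the only difference. Switching to agar matters near a strain's hot limit, where liquid can make sporulation look impossible. Your 10 °C treatment lies at the cold end, where liquid appears to be the better option, although that preference rests on few strains.

After ten days, mix each culture and examine at least 200 cells in each of two counts. Divide all asci by the sum of asci and unsporulated cells to obtain efficiency. Tally four-spored asci separately, because incomplete ones can become more common away from the optimum, and use their share of the total as your tetrad yield.

For viability, dissect about 24 tetrads per condition and germinate them all at the same comfortable temperature. The fraction of spores that form colonies describes complete asci only.

Cold slows sporulation, so describe your result as the yield at day ten. If it is low, sample the same flasks later to see whether it is still rising.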